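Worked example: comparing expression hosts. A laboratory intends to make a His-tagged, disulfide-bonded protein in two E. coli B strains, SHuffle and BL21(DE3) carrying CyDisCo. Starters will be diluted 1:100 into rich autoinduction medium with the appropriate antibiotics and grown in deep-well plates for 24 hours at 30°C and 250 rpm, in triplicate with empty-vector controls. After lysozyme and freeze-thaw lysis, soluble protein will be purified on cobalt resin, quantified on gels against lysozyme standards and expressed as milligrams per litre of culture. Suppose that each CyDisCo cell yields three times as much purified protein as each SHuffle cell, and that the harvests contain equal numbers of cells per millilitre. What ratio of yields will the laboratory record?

The laboratory will record a ratio of about 3:1 in favour of CyDisCo.

Yield per litre is the purified protein obtained per cell multiplied by the number of cells in a litre. The ratio between hosts is therefore the product of two ratios, which here are 3 for protein per cell and 1 for cell density, giving 3 × 1 = 3. If SHuffle gave 20 mg per litre, for illustration, CyDisCo would give 60 mg per litre.

Could a figure expressed per litre flatter one host just because it grows to a higher density? That would require the cultures to differ in cell number at harvest, and these contain equal numbers per millilitre. Density contributes nothing to the difference, and dividing both yields by cell count would leave the ratio unchanged. The threefold figure also refers to protein already purified, so losses during lysis and cobalt capture are included in it.

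Individual replicates will scatter somewhat, as gel quantification does, but CyDisCo will give about three times as many milligrams per litre, reflecting its threefold greater yield per cell.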